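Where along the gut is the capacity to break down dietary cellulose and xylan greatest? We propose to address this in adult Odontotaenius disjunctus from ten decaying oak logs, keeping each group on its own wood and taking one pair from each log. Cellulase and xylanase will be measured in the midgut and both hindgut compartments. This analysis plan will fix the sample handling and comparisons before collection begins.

Regions will be ranked on the material inside them. Intact segments from this species favor the midgut for both enzymes, but removing the wall takes away some four-fifths of its activity. The hindgut suffers no similar loss, so the order reverses when contents are compared.

1. We will weigh each pair and separate the midguts, anterior hindguts and posterior hindguts.
2. Matching segments will be slit together along their length in 100 µL of HEPES at pH 8.4, 7.2 and 6.8, respectively. The peritrophic membrane of each midgut will also be opened.
3. We will transfer the contents, including every recoverable wood fragment, to a tube. About half the luminal activity of the anterior hindgut travels with those fragments. Walls will be extracted and assayed independently.
4. Samples will be sonicated and centrifuged for 10 minutes at 20,000 × g and 4°C, and the supernatants retained.
5. Pellets will receive three 100 µL washes of protease inhibitor solution, followed by 10 minutes on ice in 100 µL of CelLytic B and a brief spin.
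6. We will mix 30 µL of each extract with 200 µL of either 2% microcrystalline cellulose or 0.025% corn xylan at the region's pH, and read reducing sugars after 1 hour at 37°C.
7. The two extracts' activities will be summed per gram of beetle. The two hindgut compartments will then be added and compared with the midgut, paired by log.

Additional beetles will supply intact segments, to confirm that contents plus walls roughly account for the whole.

We expect a distinct hindgut advantage in xylanase. The cellulase advantage is less assured and emerges only with both compartments added. Neither result will measure lignin breakdown or the amount of wood a living beetle digests. Our main figure will rank luminal enzyme capacity, with wall activity in a second panel.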